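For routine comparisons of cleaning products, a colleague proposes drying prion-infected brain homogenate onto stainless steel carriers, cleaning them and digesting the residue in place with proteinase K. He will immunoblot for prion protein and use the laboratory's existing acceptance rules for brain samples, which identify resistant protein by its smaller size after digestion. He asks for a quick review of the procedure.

Those acceptance rules could make him discard the very lanes that reveal a cleaner has failed. Prion protein dried onto steel can withstand digestion without getting smaller, leaving dimmer bands aligned with the undigested ones. That behaviour is established for RML6 on 316L beads with POM1 detection, and his own strain, carriers and digestion may or may not reproduce it.

He should pair every infected carrier with an uninfected one that receives the same drying, cleaner and washes. Before comparing products, he should blot uncleaned carriers of both kinds and both free homogenates, with and without enzyme. Uninfected carriers should go from a strong signal to none, and free infected homogenate should drop by about 6–8 kDa. Incomplete digestion in either control calls for adjustment and a repeat.

If infected carriers are blank at this stage, he should check coating and recovery. If they show only the smaller core, he should count it and keep the uninfected controls. If they keep unshifted bands, he should count those as resistant protein and proceed to the products.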